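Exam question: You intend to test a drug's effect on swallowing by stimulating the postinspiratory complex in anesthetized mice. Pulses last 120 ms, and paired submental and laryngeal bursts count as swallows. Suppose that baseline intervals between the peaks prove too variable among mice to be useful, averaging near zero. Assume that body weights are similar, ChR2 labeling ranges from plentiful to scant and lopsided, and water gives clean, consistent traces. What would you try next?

Model answer: Poor electrode placement is the usual suspect, but the consistent water responses argue against it.

What does vary is the proportion of a coordinating network available to the stimulus. Engaging a small proportion can change the kind of response, leaving the muscles active but no longer properly sequenced. An average may then describe a mixture of different events. Here, well-labeled mice may be swallowing while poorly labeled ones produce something else that meets the same criterion. Baseline swallowing would be overstated, and a drug effect on the second response would be misread as an effect on swallowing. Adding mice would not fix this.

Sparse, uneven ChR2 at this site can evoke bursts in both groups with the laryngeal peak first, confined to the pulse and scaling with its duration. The finding is provisional, and incomplete activation of the swallow generator is only a possible cause. Still, these negative intervals, averaged with the positive ones of real swallows, could explain a mean near zero.

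I would therefore plot laryngeal minus submental peak time for each mouse beside its water values. Next I would deliver five pulse durations from 40 to 200 ms and regress burst duration on them, separately for each animal and pattern. Swallows should have positive lags, persist beyond short pulses and give flat slopes. Two-channel responses with negative lags and positive slopes would enter a separate atypical category. After relating the categories to blind cell counts on each side, I would report atypical animals separately and test the drug on verified swallows.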